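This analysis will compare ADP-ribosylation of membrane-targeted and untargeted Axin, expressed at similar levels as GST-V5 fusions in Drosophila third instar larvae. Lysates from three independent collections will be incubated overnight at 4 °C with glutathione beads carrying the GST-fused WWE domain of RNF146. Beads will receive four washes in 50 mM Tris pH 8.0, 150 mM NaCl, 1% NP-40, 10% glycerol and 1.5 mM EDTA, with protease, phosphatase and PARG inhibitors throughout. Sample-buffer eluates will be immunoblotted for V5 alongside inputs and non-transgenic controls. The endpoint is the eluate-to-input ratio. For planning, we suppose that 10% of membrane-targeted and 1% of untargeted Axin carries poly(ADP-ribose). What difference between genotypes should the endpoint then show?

Glutathione beads capture any accessible, folded GST, and beads loaded with GST-WWE normally retain many free sites. Because both Axin constructs also carry GST, they will bind directly overnight, whether or not they bear poly(ADP-ribose). Four washes with salt and detergent will reduce ordinary stickiness but leave this affinity interaction intact.

The endpoint should therefore show little difference between genotypes, despite the true tenfold difference in modification. As a rough illustration, if all modified Axin and half the unmodified Axin are captured, recoveries will be 55% and 50.5%, a ratio of about 1.1. Even 10% direct capture would reduce the difference to about 1.7-fold. Non-transgenic controls cannot reveal this, because they contain no V5 protein.

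Similar ratios would thus say little about modification. We should use Axin-V5 without GST, or keep these flies and use a GST-free WWE reagent on another resin. Once a binding-deficient WWE control confirms negligible background, the difference should approach tenfold in favour of membrane-targeted Axin.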